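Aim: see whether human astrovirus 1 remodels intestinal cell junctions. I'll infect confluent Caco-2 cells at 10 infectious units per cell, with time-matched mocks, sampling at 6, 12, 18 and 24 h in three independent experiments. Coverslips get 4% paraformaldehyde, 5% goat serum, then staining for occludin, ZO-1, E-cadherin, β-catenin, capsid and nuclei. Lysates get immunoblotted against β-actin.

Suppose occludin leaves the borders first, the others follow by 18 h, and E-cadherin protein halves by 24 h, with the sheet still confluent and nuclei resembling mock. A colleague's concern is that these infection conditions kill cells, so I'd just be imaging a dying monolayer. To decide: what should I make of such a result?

Border staining reports where junctional proteins are concentrated, while the blot reports how much intact protein remains relative to actin. Cell death could reduce both, because dying cells dismantle junctions and caspases cleave E-cadherin and β-catenin.

If death were the whole explanation, however, it would have to involve a large share of the sheet to disrupt borders widely and halve E-cadherin. Condensed or fragmented nuclei, rounding, extrusion and gaps should then be evident by 24 h, at least six hours after the junctions changed. Instead, the sheet is confluent and the nuclei resemble mock. Some dead cells could wash away unnoticed, but losing them would hardly strip the borders of those remaining. Astrovirus can also replicate in Caco-2 cells and exit without extensive lysis over this period, so ten infectious units per cell does not imply widespread killing.

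Trypsin, commonly used to activate astrovirus, could also cleave junctional proteins. Damage from the inoculum should appear early, though, and would show in mocks given the same medium and handling. It is a poor explanation for progressive changes confined to infected cultures.

The result is best read as infection-induced junctional remodelling in a living monolayer, with occludin displaced first, followed by broader tight and adherens junction disruption and reduced E-cadherin. A dying monolayer is unlikely. Dye exclusion and cleaved caspase-3 staining at 24 h would document viability directly, while any claim of increased leakiness would need resistance or tracer measurements.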